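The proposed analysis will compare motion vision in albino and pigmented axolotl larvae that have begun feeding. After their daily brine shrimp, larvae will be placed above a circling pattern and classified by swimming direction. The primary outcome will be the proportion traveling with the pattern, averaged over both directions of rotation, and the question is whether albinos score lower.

Inactivity could be mistaken for poor vision, so swimming and following among swimmers will be analyzed separately. Practical experience in Xenopus laevis near stage 48 is that satiated tadpoles often swim too little to score, and that a 24-hour fast works.

Because transfer to axolotls is unproven, that fast will first be checked against just-fed siblings, using several dishes each, clean medium and one time of day. If it increases the number scorable without evident harm, both color types will be fasted. Otherwise, both will be fed as planned.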